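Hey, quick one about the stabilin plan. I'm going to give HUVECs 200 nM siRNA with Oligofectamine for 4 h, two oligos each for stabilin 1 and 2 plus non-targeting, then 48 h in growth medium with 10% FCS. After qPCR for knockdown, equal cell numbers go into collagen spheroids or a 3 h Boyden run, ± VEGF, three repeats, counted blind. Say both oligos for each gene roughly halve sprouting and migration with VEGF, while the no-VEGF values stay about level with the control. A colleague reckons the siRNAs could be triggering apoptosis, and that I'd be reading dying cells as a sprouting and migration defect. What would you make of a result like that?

The transfection is the most plausible source of injury. Cationic lipid and four hours in little or no serum can stress HUVECs, and 200 nM siRNA is enough to encourage off-target silencing or innate immune responses. However, the non-targeting control shares the lipid, RNA load and medium changes. Sequence-specific toxicity would require all four targeting oligos to produce much the same effect by coincidence, which is unlikely.

Loss of stabilin could itself impair survival, so the later handling matters too. The 48 hours in serum allow recovery, while washing, harvesting and loading equal numbers remove most cells that have already died. To halve migration, roughly half the remaining cells would have to be dying or disabled during a three-hour run. That should also lower migration without VEGF, yet those values hold. Detachment, spheroid formation and collagen embedding add stress, but they do so with and without VEGF. Since VEGF promotes endothelial survival, death should be at least as evident in its absence.

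The remaining concern is a floor effect: if unstimulated cells barely move or sprout, an unchanged baseline says little. This can apply to spheroids, but Boyden runs normally give countable basal migration, in which a halving would show. Agreement between a short migration assay and a longer sprouting assay also argues against progressive cell loss.

With knockdown confirmed and a measurable baseline, the likeliest reading is that stabilin 1 and stabilin 2 each contribute to VEGF-stimulated migration and sprouting in HUVECs. Apoptosis fits that pattern poorly. An annexin V or caspase measurement at harvest would answer the colleague directly, but the plan stands as it is.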